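A sensor-pocket mutant of the defence enzyme ThsA is meant to provide a negative control by ignoring its activating signal. In leaves, I read, it can instead switch on, drain the metabolite NAD+ and kill tissue. Possibly the sensor also serves as a brake.

Likewise, starved Zymomonas bacteria lacking ATP synthase's catalytic part should reveal how much ATP comes from elsewhere. Yet their other routes work poorly too, for unknown reasons, so subtracting this blank can flatter the synthase. Both mutants change more than their users intend.

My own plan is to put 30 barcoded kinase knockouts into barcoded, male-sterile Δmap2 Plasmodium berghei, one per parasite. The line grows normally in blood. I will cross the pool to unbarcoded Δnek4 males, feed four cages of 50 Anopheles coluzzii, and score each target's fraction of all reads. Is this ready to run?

I too am assuming that a mutation does only the job I chose it for, when one component may support several. Δmap2 is my supposedly inert control, and development after fertilization is the function I haven't checked. Blood growth cannot vouch for that.

The reading can't give me a direction, but limited evidence on this cross does. The Δmap2 barcode holds at 50% in blood, then falls and scatters in oocysts and sporozoites, possibly because sporozoites develop poorly. That would inflate my targets and hide real defects.

So I'll switch to Δhap2 and pilot the cross, sampling blood from day 5 after transfection, midguts 12 days after feeding and glands at 21 days. For every replicate and stage, I'll divide background reads by background plus target reads. I'll scale up only if the share stays near 50%, with scatter like that in blood, and then score targets against target reads alone.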